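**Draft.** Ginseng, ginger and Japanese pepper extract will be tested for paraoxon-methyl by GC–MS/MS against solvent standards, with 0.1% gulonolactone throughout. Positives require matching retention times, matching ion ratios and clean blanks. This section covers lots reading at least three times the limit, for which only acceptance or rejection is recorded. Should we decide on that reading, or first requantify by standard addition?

**Comments.** False identification is the obvious concern, but the retention, ion ratio and blank requirements address it.

Less obviously, a complex sample is being compared with a clean reference, and its other ingredients can suppress the response. In this preparation, paraoxon-methyl can read about half its true level instead of showing the expected enhancement, possibly because matrix interacts with a protectant that helps other analytes.

That error changes a decision only by pulling a failing lot below the limit. These lots already fail, and correction would raise their values further, so take the first option.

1. Apply the stated identification criteria.
2. Read the result from the solvent curve.
3. Reject the lot without requantifying.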